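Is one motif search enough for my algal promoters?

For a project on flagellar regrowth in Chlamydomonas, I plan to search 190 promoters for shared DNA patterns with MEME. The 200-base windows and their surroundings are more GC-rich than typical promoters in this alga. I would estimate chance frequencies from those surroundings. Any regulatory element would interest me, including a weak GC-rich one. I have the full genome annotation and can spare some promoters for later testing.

Best answer: A motif's score depends on the background, the DNA that the program expects by chance. In AT-rich mouse olfactory receptor promoters, a local background causes MEME to miss a real, AT-rich homeodomain motif, and a genome-wide promoter background uncovers homeodomain-like ones. It is not settled that weak GC-rich motifs vanish similarly in GC-rich DNA. If they do, your run could skip the element you want.

Drop near-duplicates and reserve your test promoters. Search the remainder twice with the same settings, once against a second-order Markov model from a few kilobases around the starts, and once against 1-kb promoters from across the algal genome. Mask the strongest motif and any TATA boxes, and repeat. Look for missing known motifs directly with their matrices.

If the outputs agree and show the known motifs, keep your original background. If something extra appears, repeat its search on a few dinucleotide-preserving shuffles. Accept it only if it scores better in real DNA and is also enriched in the reserved promoters relative to their own shuffles.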